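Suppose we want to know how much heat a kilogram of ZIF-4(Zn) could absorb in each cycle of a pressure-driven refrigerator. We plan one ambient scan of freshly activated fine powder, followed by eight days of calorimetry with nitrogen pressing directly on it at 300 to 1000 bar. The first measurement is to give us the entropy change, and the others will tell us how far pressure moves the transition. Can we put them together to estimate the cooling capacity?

The powder that comes out of those nitrogen runs is a different material from the one that went in. Its ambient transition is some 50 K warmer, and only about a tenth of its entropy change per kilogram remains. Long exposure turns part of it into an inactive dense polymorph, while nitrogen lodged in the pores seems responsible for the shift and the rest of the loss. Use the fresh entropy, and you credit this refrigerant with many times the cooling it can deliver.

So collect a broad ambient scan and a diffraction pattern at the start, and repeat them on what you recover. Get dT/dp from the pressurized scans alone, and confirm it with isothermal sweeps.

Then use diffraction to estimate the dense fraction and the fraction of framework that won't transform on cooling. Subtract both from one to get f. Dividing the exposed ΔS by f gives the value per active kilogram, or a floor on it if some inactive solid goes unnoticed. Report both figures. Our refrigerator has to carry all the powder, so we will estimate its transition heat per cycle as TΔS, using the exposed values per total mass.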